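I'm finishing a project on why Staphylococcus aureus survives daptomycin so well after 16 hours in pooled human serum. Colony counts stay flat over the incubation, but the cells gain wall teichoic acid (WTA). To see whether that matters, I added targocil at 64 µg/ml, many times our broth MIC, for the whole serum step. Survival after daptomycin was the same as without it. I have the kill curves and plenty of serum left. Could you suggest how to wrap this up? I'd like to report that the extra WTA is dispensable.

Your counts are flat in serum, yet your dose comes from an MIC measured on dividing cells in broth. Nothing so far shows that targocil stopped WTA accumulating. Under your conditions, expect this TarG export inhibitor to leave D-alanylated WTA above broth levels even at 128 µg/ml. Inhibitors of the first enzyme, TarO, can prevent the rise, so repeat the experiment with those.

1. Using one serum batch, set up separate 16-hour incubations with no drug, tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml. Keep targocil for comparison, and prepare an exponential broth culture as the baseline. You need both TarO inhibitors because tunicamycin can also inhibit peptidoglycan synthesis.
2. Plate before and after incubation to confirm that the doses are sublethal.
3. Extract WTA from equal cell numbers. Quantify the polymer on native polyacrylamide gels stained with alcian blue, and assay D-alanine enzymatically in the same extracts.
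4. For each readout, calculate (inhibitor − broth)/(serum − broth). This is the check that matters most. A value near zero means the rise was blocked, while a value near one means it went ahead. If much remains, change the dose or drug before interpreting survival.
5. Challenge every group with daptomycin in serum, including the broth-grown cells, so that protein binding is matched.
6. Measure peptidoglycan by dry weight or fluorescent D-amino acid incorporation, since it also accumulates and contributes to tolerance.

If both TarO inhibitors hold WTA at baseline and survival stays high, you can report that the increase is dispensable. That may well be the outcome, but it would not apply to the WTA the cells already had.

Nobody knows why targocil falls short here. The evidence covers one strain background, one dose per drug and one incubation time, so let your own extracts decide which treatments worked.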